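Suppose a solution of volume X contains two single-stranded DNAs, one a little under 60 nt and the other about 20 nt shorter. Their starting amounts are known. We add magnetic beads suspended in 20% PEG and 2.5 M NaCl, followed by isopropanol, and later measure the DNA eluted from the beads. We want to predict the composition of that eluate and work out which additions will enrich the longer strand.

The natural first guess is that ample alcohol recovers perhaps half or more of both strands. However, eluted amount equals input multiplied by a recovery r(L, Q), which changes steeply with both length L and isopropanol percentage Q. At 7.5% PEG, r reaches one-half around Q = 39 for 58 nt, but only around Q = 48 for 37 nt.

It follows that binding multiplies the ratio of long to short strands by r(long, Q)/r(short, Q). Choose Q between the midpoints. At 41, this factor is roughly 0.8/0.1, so expect seven- or eightfold enrichment. Assuming half recovery would overstate the shorter strand about fivefold.

The volumes follow from holding PEG constant. Beads must occupy 7.5/20 = 0.375 of the total V, and isopropanol occupies Q/100. The sample fills the remainder, so V = X/(0.625 − Q/100). Add 0.375V of beads and QV/100 of isopropanol, and supply an input equal to the desired amount divided by r.

This treats the strands as independent, which is only approximate, so check the actual mixture by electrophoresis.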